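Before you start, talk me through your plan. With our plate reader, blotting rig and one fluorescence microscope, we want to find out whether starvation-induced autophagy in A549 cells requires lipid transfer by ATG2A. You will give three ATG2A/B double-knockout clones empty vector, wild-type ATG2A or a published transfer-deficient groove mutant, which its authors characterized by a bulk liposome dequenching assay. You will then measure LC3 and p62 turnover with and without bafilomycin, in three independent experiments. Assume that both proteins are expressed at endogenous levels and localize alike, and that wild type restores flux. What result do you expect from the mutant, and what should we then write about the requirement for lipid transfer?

I would compare the three constructs within each clone during starvation, taking flux from the difference that bafilomycin makes. That matters because ATG2-deficient cells still lipidate LC3 and accumulate it on stalled membranes, so abundant LC3-II alone would mislead. The double knockout removes compensation by ATG2B, and wild-type rescue in three clones deals with clonal and off-target effects. Matched expression and localization make instability or mistargeting unlikely.

The harder step is going from the mutant's phenotype to lipid transfer. Dequenching is easiest to interpret for a small soluble carrier that shuttles lipid between separate liposomes. ATG2A is a long bridge that also holds membranes together, so its bulk signal depends on membrane binding and tethering as well as passage along the groove, and can include lipid mixing by fusion. A lower signal does not by itself say which of these the mutation damaged. Nor does slow movement of fluorescent lipid in a cuvette tell us how much capacity remains at a contact site that must supply millions of lipids within minutes.

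Groove substitutions could also distort the rod or alter its coupling to ATG9A while leaving recruitment intact. Normal localization at light-microscope resolution would not exclude that, and our equipment cannot measure transfer at the phagophore. Conversely, rescue by the mutant could reflect residual transfer, so it would not show that transfer is dispensable.

I expect the mutant to resemble empty vector, with high LC3-II and p62 and little response to bafilomycin, though that depends on how severe the mutation is. I would run the experiment as designed, but the risk that the mutant loses more than transfer is too real for us to claim the requirement as proven. We should write that starvation-induced flux in ATG2-deficient A549 cells is restored by wild-type ATG2A but not by the groove mutant, consistent with a requirement for lipid transfer, although defects in tethering or partner coupling are not excluded.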